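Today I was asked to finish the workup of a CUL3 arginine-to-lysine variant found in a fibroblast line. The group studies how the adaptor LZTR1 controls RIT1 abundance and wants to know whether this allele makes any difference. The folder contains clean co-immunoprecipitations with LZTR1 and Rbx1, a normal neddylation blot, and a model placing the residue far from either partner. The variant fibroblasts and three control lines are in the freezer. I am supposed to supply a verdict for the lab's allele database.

It is tempting to type "neutral", but nothing in this folder involves RIT1. The scaffold can influence how well an adaptor holds its substrate, so even this gentle swap could block degradation in a fully assembled ligase. That possibility is only thinly documented, and I will have to find out directly.

I will start with vector, wild type and variant at matched, nonsaturating expression. Provided wild type clearly reduces RIT1, I can score normalized levels as (vector − variant)/(vector − wild type), where one is full function.

The crucial blot is RIT1 per unit of LZTR1 pulled down with each cullin present. Leftover RIT1 could hide a weak interaction, so I need a short proteasome block and comparable inputs.

I also need to thaw all four lines and silence CUL3 and LZTR1 one at a time. If good knockdown lifts RIT1 everywhere except in the variant cells, their pathway was probably idle already. I would follow that with half-life, ubiquitination, mRNA and wild-type rescue. Until then, my entry will read "assembles normally, RIT1 degradation untested".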